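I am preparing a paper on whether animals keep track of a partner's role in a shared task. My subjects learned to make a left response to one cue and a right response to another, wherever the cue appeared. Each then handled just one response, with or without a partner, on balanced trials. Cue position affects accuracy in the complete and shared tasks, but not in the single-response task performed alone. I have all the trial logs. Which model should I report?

Hold off on modelling until you know that the animals ever declined to respond. After two-choice training, they may make the available response every time. That fixes compatible and incompatible accuracy at 50% and can create a significant interaction with no social cause.

For every subject and condition, calculate the response rates to its own cue (H) and the other cue (F). Accuracy equals (H + 1 − F)/2. If both rates are near one, proceed as follows.

1. Teach withholding with central cues, first on forced-correct trials and then allowing errors. Reward correct responses and correct waits.
2. Extend the wait from one second to the full window, advancing after two consecutive 40-trial blocks at 80% correct.
3. Require eight correct out of ten before sessions, and verify selective responding during tests.
4. Repeat all conditions, running the solo task with and without withholding rewards in counterbalanced order.
5. Test compatibility by condition in a binomial mixed model.

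A solo effect would show that no partner is needed. Retraining evidence is limited and laboratories disagree, so check this in your subjects. If the control failed and you cannot retest, report that the data cannot establish co-representation.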